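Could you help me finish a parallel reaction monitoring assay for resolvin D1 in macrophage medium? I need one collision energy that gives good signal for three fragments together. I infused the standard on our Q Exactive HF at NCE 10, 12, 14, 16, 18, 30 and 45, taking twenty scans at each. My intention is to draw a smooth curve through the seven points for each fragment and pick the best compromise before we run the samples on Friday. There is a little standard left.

Use that remaining standard before choosing. Mediator spectra on the HF are often flat up to roughly NCE 18, so your seven settings may amount to only three distinct energies. That cannot determine a four-parameter curve, and your optimum could lie in the gap between 18 and 30.

1. Overlay your replicates at 10 and 18, then acquire 20. If the first two match within scatter, treat everything between them as one point. If 20 matches too, step upward until the spectrum changes. Should 10 and 18 differ, keep your low points, since the boundary is not established for every compound.

2. Assuming an edge near 18, add 22, 24, 27, 32 and 40.

3. Extract each fragment within 5 ppm and normalize to the scan total. Leaving out points below the edge, fit I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)), where E is NCE and both σ and E+δ stay positive. Check the residuals for trends.

4. Multiply the three fitted curves and use the energy where the product peaks, searching only above the edge.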